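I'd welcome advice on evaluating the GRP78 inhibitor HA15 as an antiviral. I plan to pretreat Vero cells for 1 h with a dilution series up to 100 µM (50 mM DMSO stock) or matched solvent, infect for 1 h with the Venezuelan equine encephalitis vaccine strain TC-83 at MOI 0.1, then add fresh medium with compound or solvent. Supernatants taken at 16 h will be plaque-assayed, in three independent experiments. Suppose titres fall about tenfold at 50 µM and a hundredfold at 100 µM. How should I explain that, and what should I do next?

Each plaque represents a virion that was made by a living cell, acquired properly folded glycoproteins, budded into the medium and remained infectious through titration. HA15 could lower the count at several of these steps.

At the source, GRP78 inhibition causes ER stress and can kill cells, and matched solvent (at most 0.2% DMSO) does not control for that. For simple cell loss to explain the result, however, roughly 90% of productive capacity would have to disappear at 50 µM and 99% at 100 µM. Two or three rounds of infection could compound smaller losses, but the damage would still need to be extensive and early. The exposure is only about 18 h, and HA15 killing is most pronounced in susceptible tumour cells already under ER stress. Destruction on that scale in a Vero monolayer is unlikely and would be conspicuous, although milder toxicity could contribute at the top dose.

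Within the cell, the viral envelope proteins fold in the ER, where GRP78 acts as a chaperone. Inhibition could leave them trapped there or yield poorly infectious particles. ER stress can also slow translation, so titres alone cannot establish that the virus directly requires GRP78. This affects the mechanism assigned to the reduction more than its reality.

Finally, HA15 travels with the supernatant into the plaque assay. TC-83 normally needs dilutions of roughly ten-thousandfold or more for counting, leaving about 10 nM or less, which is far too little to explain the effect.

The likeliest reading is a real, dose-dependent reduction in infectious virus production, consistent with a host-directed effect through GRP78. Next, measure viability and cell number in uninfected Vero cells at the same density, doses and timing, and report CC50 alongside EC50 to establish selectivity. Then use time of addition, and compare intracellular and released viral RNA with plaque titres, to locate the block. GRP78 knockdown and a relevant human cell type would test the target and the generality of the effect.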